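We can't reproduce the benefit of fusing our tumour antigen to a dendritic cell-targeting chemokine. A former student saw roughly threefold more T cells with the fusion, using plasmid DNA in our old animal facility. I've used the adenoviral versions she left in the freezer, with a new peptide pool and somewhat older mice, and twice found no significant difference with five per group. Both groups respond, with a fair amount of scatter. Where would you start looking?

I'd start with the switch from plasmid to adenovirus. DNA vaccination supplies little antigen and relatively weak inflammation, so directing that antigen to dendritic cells can help considerably. Adenovirus supplies plenty of both, and may leave the chemokine little to add. Her result and yours could both be right, and you haven't yet repeated her experiment.

Next comes statistical power. With five per group and that scatter, you could easily miss a twofold effect. Analyse both experiments together on log-transformed responses, with experiment as a block, and look at the confidence interval for the fusion-to-control ratio. If it includes three, you haven't contradicted her. Look at her raw data too, since first estimates often run high.

Third, I'd check the inherited stocks. Sequence both inserts, measure infectious titres side by side, and blot lysates and supernatants from infected cells. The fusion needs to be secreted intact, and an altered chemokine N terminus can abolish activity. Remake any stock that fails.

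The deciding experiment is to compare fused and unfused antigen as both DNA and adenovirus, using eight to ten age-matched mice per group. Follow her DNA dose, route and schedule exactly, including electroporation if she used it. Give adenovirus at your usual dose and a hundredfold less, reading out at about two weeks. A benefit with DNA alone means that the effect depends on the platform, while one that appears at low adenoviral dose means you were near a ceiling. A tie at both doses wouldn't rule out masking, since dilution transduces fewer cells but each may still make ample antigen. If mice are scarce, run just the DNA pair first.

The peptides, age and facility come last, because both groups share them and both respond. It is still worth checking that your pool covers her epitope and running her peptide alongside it, with intracellular staining to separate CD4 from CD8 responses.

If the benefit returns only with DNA, keep the fusion for DNA priming. If a well-powered DNA repeat also fails, I'd proceed with the unfused antigen.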